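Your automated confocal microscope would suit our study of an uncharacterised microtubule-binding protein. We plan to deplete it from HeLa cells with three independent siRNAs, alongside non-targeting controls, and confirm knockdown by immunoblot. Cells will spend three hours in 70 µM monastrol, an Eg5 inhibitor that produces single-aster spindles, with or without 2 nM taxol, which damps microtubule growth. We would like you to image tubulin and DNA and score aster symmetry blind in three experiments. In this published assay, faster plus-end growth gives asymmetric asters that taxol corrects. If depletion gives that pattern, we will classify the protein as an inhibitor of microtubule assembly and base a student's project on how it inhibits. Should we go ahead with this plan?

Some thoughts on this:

Three independent siRNAs, confirmed knockdown and blind scoring make off-target effects and observer bias unlikely explanations for a consistent result. HeLa cells may have some asymmetric asters to begin with, but the non-targeting controls will measure that background, and a high baseline would tend to hide an effect. The imaging should therefore tell us reliably whether depletion adds asymmetry.

Interpreting it is harder. Faster growth produces asymmetric asters, but we would be reasoning backwards from shape to growth for a protein of unknown function. Aster shape also depends on catastrophe frequency, pole organisation, and forces from chromosomes and the cortex. Taxol narrows the possibilities less than we would like, because it suppresses shortening and switching as well as growth. It could correct an imbalance that never began with faster polymerisation.

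Even if growth really is faster, the protein need not be an inhibitor. Plus ends grow at a rate that rises with free tubulin concentration, and all the microtubules in a cell draw on one limited pool. Suppose our protein normally nucleates or stabilises microtubules. Removing it would leave less polymer and more free tubulin, so the remaining ends could grow faster. We would then see asymmetric asters, corrected by taxol, after depleting a promoter of assembly, although results differ between labs on whether this happens. All three siRNAs would agree, since the effect would be on target. For an uncharacterised microtubule binder, that is a credible alternative, and it would send the student after the opposite of the true activity.

We should run the imaging as a first screen, but hold back the classification and the project built on it. We cannot say which mechanism is likelier, though we are confident that this pattern alone cannot distinguish them. If it appears, we should track EB3 comets for growth speed and number, and measure polymerised versus soluble tubulin in mitotic cells. Faster growth with maintained or increased polymer would justify pursuing inhibition, whereas fewer microtubules and more soluble tubulin would point towards a stabiliser or nucleator.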